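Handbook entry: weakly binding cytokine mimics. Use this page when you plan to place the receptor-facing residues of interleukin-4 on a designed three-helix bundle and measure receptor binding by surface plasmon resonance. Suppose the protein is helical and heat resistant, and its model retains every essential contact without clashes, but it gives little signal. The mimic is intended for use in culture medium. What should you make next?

1. Design several variants with one disulfide each, at bonding distance and sparing receptor contacts. Single pairs limit mispairing.
2. Spread the sites across the bundle, and always include a scaffold-only pair joining the far ends of the motif-bearing helices. This placement can raise apparent affinity more than tenfold and outdo pairs near the motif, even when the parent melts around 70°C. That is established for one pair in one three-helix design, so keep the other candidates too.
3. Purify monomers and check them on a non-reducing gel, because linked dimers could inflate a surface signal.
4. Titrate every variant beside the parent and interleukin-4. Melting curves cannot substitute, since a design can remain helical at 90°C without binding. If the cytokine fails, repair the assay.
5. If no variant improves, verify that the bonds formed, because an unformed bond has not tested its site. Then try new positions or redesign.
6. Confirm the leader's affinity in solution before quoting it. Keep it if the gain holds, and otherwise rerank the panel in solution.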